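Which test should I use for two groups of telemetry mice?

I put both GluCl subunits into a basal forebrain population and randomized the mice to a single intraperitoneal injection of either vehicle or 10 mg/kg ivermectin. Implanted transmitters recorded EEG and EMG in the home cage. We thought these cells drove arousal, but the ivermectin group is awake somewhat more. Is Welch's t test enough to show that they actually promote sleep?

No test on those two groups can show that, because only the silenced animals got ivermectin. A 10 mg/kg injection can keep mice awake and suppress both NREM and REM even when they have no working GluCl. Randomization does not separate that action from silencing. Your cells could even drive arousal, with the drug hiding the extra sleep that silencing them produces. For now, report only that the pattern matches ivermectin's own effect.

Prepare mice with identical surgery but only the β subunit. Record a baseline day, give 5 mg/kg, and record at least two more days. Check that no state shifts and that the confidence intervals rule out changes as large as the one you care about. In two-subunit mice, verify silencing on day two with c-Fos and a cell-type marker. Both checks matter, since the window is narrow and not widely tested, and 2.5 mg/kg may leave sleep unchanged even with complete channels.

Then run four groups, crossing construct with treatment, for four days. Your estimate is the ivermectin-minus-vehicle difference in two-subunit mice minus that in β-only mice. Test that interaction, separating days and lighting phases.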